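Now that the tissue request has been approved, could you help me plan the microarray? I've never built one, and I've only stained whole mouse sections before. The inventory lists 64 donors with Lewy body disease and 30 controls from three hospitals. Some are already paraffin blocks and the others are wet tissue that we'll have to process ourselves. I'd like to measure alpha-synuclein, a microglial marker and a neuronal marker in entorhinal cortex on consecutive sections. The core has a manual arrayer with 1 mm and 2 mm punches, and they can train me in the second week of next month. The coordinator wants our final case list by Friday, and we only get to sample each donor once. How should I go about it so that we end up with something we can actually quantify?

I'd take three 2 mm cores per donor, since 1 mm samples patchy pathology poorly. That means about seven blocks. Spread each donor's cores across blocks, mixing diagnoses and hospitals, with orientation markers and shared control tissue.

Before Friday, confirm entorhinal cortex is present and get fixation times. Years in formalin can weaken NeuN and Iba1, so balance cases and controls for fixation time, wet versus embedded tissue, hospital, age and postmortem interval.

Process the wet tissue on one schedule, then mark the same layers on fresh H&Es, including the deep layers where Lewy bodies concentrate. Practise punching and pilot alpha-synuclein, Iba1 and HuC/D or NeuN on spare tissue of both types. For NeuN, try Abcam ab104224, which can tolerate years of fixation where ab177487 fails. This may vary between labs or in paraffin, so check your longest and shortest fixed tissue.

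Cut 5 µm serial sections with spares, stain each marker in one batch, and analyse by donor, adjusting for fixation time.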